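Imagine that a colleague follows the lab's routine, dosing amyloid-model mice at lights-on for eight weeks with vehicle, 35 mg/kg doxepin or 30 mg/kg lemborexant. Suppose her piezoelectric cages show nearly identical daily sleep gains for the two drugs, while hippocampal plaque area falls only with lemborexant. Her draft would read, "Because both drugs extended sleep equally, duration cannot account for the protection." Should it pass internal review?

That sentence should not pass. Piezo scoring relies on movement and breathing, and with this regimen it can overstate sleep more under doxepin, especially during the dark phase. Doxepin does add real sleep at some hours, but the daily piezo gains can agree even when only lemborexant detectably raises NREM sleep on EEG/EMG. Her lemborexant mice may simply have slept longer. The plaque comparisons with vehicle are unaffected.

To support the claim, she needs simultaneous EEG/EMG and piezo recordings from an implanted subset. After 5 days of recovery, the mice should receive each of the three treatments for 3 days, in balanced order, with washouts of 3 days or as long as clearance takes. She should score stages in 10-second epochs and calculate piezo minus EEG sleep by mouse, treatment and phase.

The match holds only if the confidence interval rules out a between-drug EEG difference that is substantial relative to the gain. For now, she should write, "The drugs produced similar gains in piezo-estimated sleep, and a difference in actual duration remains a possible explanation."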